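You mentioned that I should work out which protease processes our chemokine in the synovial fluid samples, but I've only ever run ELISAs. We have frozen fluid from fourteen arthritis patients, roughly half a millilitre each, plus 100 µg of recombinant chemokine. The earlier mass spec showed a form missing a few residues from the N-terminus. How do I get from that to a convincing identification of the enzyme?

I'd use the fluid to cleave your recombinant chemokine, narrow the candidates with inhibitors, then remove the suspect enzyme and add it back.

- Look up the exact cut in MEROPS. Losing two residues with proline or alanine second suggests DPP4 (CD26). Longer truncations suggest MMPs or neutrophil proteases.
- Incubate 200 ng of chemokine with 2 to 5 µL of pooled fluid in 20 µL at 37 °C for 0, 1, 4 and 24 hours, alongside buffer and heated-fluid controls. Have your mass spec facility measure both forms and advise on cleanup, since ordinary ELISAs rarely distinguish them.
- At a time giving about half cleavage, test 30-minute pretreatments with 10 mM EDTA for metalloproteases, 1 mM AEBSF for serine proteases, 10 µM E-64 for cysteine proteases and 10 µM sitagliptin for DPP4. Follow hits with selective inhibitors, combining them if blocking is partial.
- Deplete the candidate with antibody beads, alongside control IgG. Losing cleavage, then restoring the identical cut with purified enzyme at its original concentration, is your convincing result.
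- Check whether enzyme activity tracks cleavage across all fourteen patients.

Aliquot the fluids at first thaw, pool only 50 µL from each, and use hyaluronidase if they are too viscous. Before starting, confirm that your recombinant chemokine has the native N-terminus, because a tag or extra methionine can prevent cleavage.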